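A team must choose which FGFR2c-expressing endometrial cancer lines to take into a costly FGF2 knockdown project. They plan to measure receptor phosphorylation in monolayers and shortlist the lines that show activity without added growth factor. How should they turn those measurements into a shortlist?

Each reading combines background with receptor activity, so basal activity equals the vehicle reading minus the reading with 300 nM infigratinib. That difference depends on the medium. In one such line, starvation shrinks it and lowers endogenous FGF2, although added FGF2 still works. A starved zero therefore cannot exclude a loop. Nor can one correction fit all lines, since results vary across labs and some FGF loops elsewhere endure starvation. Hence measure the difference and FGF2 both in 10% serum and after 16 hours in 0.5%. Shortlist lines active in either.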